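Researchers studying decisions tend to assume that picking the worse option shows exploration. But when payoffs reverse, habit keeps people on their former favourite and earns the same score. Dropping early trials does not help, since habits outlast relearning.

Evolutionary biologists score repeatability as shared mutated genes divided by all mutated genes. Brief mutations private to one population lower that score without altering lasting change. In each case, an incidental trait shifts the number.

**Exercise.**

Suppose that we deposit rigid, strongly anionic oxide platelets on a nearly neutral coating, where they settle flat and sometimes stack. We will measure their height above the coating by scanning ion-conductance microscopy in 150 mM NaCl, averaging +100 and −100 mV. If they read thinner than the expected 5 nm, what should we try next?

**Solution.** The two sides of this step differ in a property besides elevation, and any such property that enters a score can mimic a real effect. Surface charge acts like habit or the brief mutations, by changing how close the pipette comes. If platelets behave like lipid bilayers, it will approach them more closely than the coating, and intact platelets will seem eroded.

Averaging polarities, like dropping early trials, leaves the influence in place. Standoff has its maximum near zero charge and falls for both signs, so strongly charged surfaces still average low. First subtract the aligned images, whose difference tracks charge almost linearly. Platelets should stand out against the coating, while steps from one platelet onto another should disappear. If they do, measure thickness at those steps, where standoffs cancel, and confirm it for this material by atomic force microscopy at about 100 pN.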